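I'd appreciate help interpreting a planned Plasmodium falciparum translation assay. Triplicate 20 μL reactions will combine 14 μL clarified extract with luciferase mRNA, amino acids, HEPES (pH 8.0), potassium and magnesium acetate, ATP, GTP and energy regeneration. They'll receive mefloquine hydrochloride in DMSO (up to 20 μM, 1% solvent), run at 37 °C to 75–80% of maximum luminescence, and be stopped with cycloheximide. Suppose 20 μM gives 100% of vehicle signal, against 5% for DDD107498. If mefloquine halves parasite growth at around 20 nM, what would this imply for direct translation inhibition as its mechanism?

The comparison that matters is free drug at the ribosome versus free drug in culture. Your top dose is 1,000 times the growth IC50, so I would ask what could consume that margin.

Precipitation is one candidate, since mefloquine is lipophilic and less soluble at pH 8. However, 20 μM is only about 8 μg/mL, the amine remains mostly protonated, and DMSO and extract protein help keep it dissolved. Even a 90% loss would leave 2 μM, and any precipitate would coexist with a saturated solution far above 20 nM.

Binding could remove more. Each reaction holds 400 pmol of drug against roughly 2–20 pmol of ribosomes, so the target cannot exhaust it. If proteins and lipids left just 1–10% free, you would still have 0.2–2 μM, and culture medium also binds mefloquine. Parasites do accumulate it, but largely in membranes and the acidic vacuole. The cytosolic pH gradient would concentrate free drug only about twofold.

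Finally, stopping at 75–80% of maximum could let a slightly slowed reaction partly catch up. That might obscure weak inhibition, but hardly a strong block, and DDD107498 at 5% shows ample range.

The result would therefore be good evidence that direct inhibition of cytoplasmic translation is not how mefloquine stops growth at 20 nM. Reduced protein synthesis in treated parasites would more likely be secondary to another injury. The assay would not identify the real target or test organellar translation.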